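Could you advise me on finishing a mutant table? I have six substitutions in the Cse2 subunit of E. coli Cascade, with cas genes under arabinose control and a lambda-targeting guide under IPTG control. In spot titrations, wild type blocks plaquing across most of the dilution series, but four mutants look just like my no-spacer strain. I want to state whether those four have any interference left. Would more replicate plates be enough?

More plates could repeat the same false negative. Despite wild type's large effect, plaquing can miss weak interference, probably because repeated infections overrun it. Measure transformation instead, which tests establishment in one cell.

Clone your lambda protospacer with a functional PAM into a backbone compatible with your expression plasmids. Make a matched escape version, such as a first-position seed mismatch, and keep the empty vector.

Grow mutants, wild type and the no-spacer strain with 1 mM each of arabinose and IPTG before making them competent, so Cascade is already present. Electroporate about 10 ng of each plasmid separately, select for it, and use at least three independent batches.

Using colonies per microgram, calculate I = log10(empty / target) per batch and subtract the no-spacer value. Wild type should be near 2, and escape should match empty throughout.

Report any reproducible, target-specific reduction as activity. Write "undetectable" only when the confidence interval includes zero and excludes 0.5, and repeat unclear cases. That margin is provisional, and the supporting evidence is narrow, so include a known weakened control if possible.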